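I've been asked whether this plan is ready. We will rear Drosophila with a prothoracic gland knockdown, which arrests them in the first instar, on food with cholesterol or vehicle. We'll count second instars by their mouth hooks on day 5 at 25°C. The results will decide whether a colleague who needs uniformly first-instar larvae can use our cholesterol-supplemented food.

Stunted larvae are easily assigned to the wrong instar, but we're staging by mouth hooks, so size won't fool us.

I pause longer over scoring one early advance. Such signs flatter recovery whenever something harder must follow, much as nerve branches in ageing, poorly flying flies can lengthen while their synapses deteriorate. Extra cholesterol can carry even larvae with a broadly weakened ecdysone pathway through one molt, probably using leftover enzyme activity. Anyone diagnosing a cholesterol supply defect from that would be misled.

But that error needs a claim reaching beyond the molt, and we make none. A second instar spoils my colleague's collection whatever produced it.

I'll run the plan as written, with replicate vials, and compare the second-instar fractions. If cholesterol lets larvae through, my colleague should use unsupplemented food.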